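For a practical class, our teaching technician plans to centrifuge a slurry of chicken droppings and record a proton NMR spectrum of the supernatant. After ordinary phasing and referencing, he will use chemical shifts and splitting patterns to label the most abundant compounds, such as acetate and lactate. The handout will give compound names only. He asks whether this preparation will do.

It will. Unfiltered chicken fecal water does carry a broad background, which causes trouble when peak areas are turned into concentrations or compared between groups. His handout, however, only names abundant compounds. A smooth rise beneath a strong signal changes neither its position nor its splitting, so ultrafiltration or background subtraction would add nothing that he needs. He should phase the spectrum, set the reference to zero, match the prominent shifts and multiplets to reference spectra, and label the peaks as planned.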